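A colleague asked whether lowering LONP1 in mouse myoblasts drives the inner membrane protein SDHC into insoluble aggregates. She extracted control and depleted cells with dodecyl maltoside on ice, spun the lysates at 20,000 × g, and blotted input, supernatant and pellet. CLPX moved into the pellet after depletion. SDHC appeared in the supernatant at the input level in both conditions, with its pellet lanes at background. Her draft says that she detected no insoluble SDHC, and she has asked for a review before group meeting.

Her reading is sound. The usual worry with this assay arises when a membrane protein accumulates in the pellet after mild extraction. That signal may include easily dispersed material, so one compares lysates with and without sonication ahead of the spin before calling it aggregation. In her experiment, however, detergent alone recovered the SDHC in the supernatant. There is no excess pellet for sonication to release, and adding that comparison would not change her conclusion.

She can finish her replicates with the ordinary procedure.

1. Match the samples at roughly 2 mg/mL protein, and extract for half an hour on ice in buffered saline with protease inhibitors and 1.5% dodecyl maltoside. Matching keeps the ratio of detergent to protein constant.
2. Put aside some whole lysate as the reference for recovery.
3. Centrifuge the rest at 20,000 × g and 4°C for the same time in every run, between 10 and 20 minutes, and transfer the supernatants to clean tubes.
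4. Give the pellets two washes in PBS to remove carried-over soluble protein. Take each up in one lysate volume of buffered 8 M urea with 1% SDS, and agitate it strongly for an hour.
5. Run equal volumes, express the pellet as a share of pellet plus supernatant, and make sure the two together still account for the input.

She should show CLPX alongside SDHC, since it demonstrates that her fractionation can recover insoluble protein from the depleted cells. She should also compare SDHC inputs between conditions, because a protein can become scarcer while staying fully extractable.

The sentence in her draft can stand, with the extraction and spin conditions stated beside it. It makes no claim that SDHC is correctly folded or assembled, which this assay would not establish. The work is ready to present.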